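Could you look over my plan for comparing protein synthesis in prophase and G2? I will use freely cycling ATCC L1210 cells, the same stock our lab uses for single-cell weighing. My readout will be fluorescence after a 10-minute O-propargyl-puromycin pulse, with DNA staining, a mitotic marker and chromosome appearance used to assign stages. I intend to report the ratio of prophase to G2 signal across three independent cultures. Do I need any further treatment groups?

A hasty result from your lab's weighing instrument would credit translation with the whole early mitotic rise in mass accumulation. Swelling contributes to that rise in these cells, so anyone calling it biosynthesis needs to repeat the weighing with swelling inhibited and check that translation is unaffected.

Your readout, though, is label incorporated into newly made polypeptides. It measures translation directly, and no mass slope enters your ratio. In L1210 cells that measurement needs no swelling control, so you can leave out an inhibitor group.

Keep the cultures cycling as you propose, because mitotic arrest suppresses translation. Pulse for 10 minutes, fix promptly, and attach the fluorescent dye under identical conditions for every sample. Include cells that received no pulse to establish background. Use your stage markers to separate prophase from later mitosis and to identify G2 cells in the same sample.

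For each culture, divide the background-subtracted prophase signal by the background-subtracted G2 signal. Go ahead with your three cultures, and report that ratio as prophase protein synthesis relative to G2.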